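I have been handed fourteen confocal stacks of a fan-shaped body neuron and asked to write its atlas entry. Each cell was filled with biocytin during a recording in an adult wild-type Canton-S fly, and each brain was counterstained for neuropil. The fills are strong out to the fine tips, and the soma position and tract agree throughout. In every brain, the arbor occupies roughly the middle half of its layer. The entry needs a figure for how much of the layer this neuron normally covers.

A partial arbor makes me ask what these brains have in common. If they all came from one split-GAL4 line, repetition would settle little, because a driver can apparently shorten the cells it labels, and every brain would carry the same error. I would then check whether known types were also short in that line, and look for my cell with an independent driver.

These flies are wild type, though, and the label went in through a pipette after the neuron had grown. There was no driver to affect its development, so those controls have nothing to test. The ordinary concern with a fill is that dye failed to reach the ends, and strong labeling of the fine tips argues against that.

I will go ahead with the usual measurement. For each brain, I will locate the arbor's edges against the counterstain and divide its width by the layer's width. The entry will give the mean and spread for fourteen cells, state the strain and filling method, and describe coverage of about half the layer as normal.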